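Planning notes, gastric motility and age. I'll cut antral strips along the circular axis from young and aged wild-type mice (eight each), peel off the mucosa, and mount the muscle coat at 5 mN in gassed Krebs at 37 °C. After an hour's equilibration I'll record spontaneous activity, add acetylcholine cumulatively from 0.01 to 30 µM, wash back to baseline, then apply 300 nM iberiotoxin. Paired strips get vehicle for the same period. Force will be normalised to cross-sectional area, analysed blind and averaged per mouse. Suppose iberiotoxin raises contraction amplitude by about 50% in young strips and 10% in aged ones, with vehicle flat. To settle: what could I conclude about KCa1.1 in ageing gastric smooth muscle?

Your force signal reports how much contraction is released when iberiotoxin-sensitive channels are blocked. The toxin is highly selective and 300 nM is ample, so without active KCa1.1 you would expect the flat response seen with vehicle.

Nerves do remain in the muscle coat, and drug-evoked transmitter release could contribute. To explain the gap, though, it would have to supply most of the young response. That is unlikely in unstimulated strips after acetylcholine washout, where rhythmic activity is largely non-neural and KCa1.1 is abundant in the muscle. Tetrodotoxin would firm up the attribution if you wanted that.

A ceiling could also hide the response in aged strips, but they would have to be contracting spontaneously at nearly their maximum. Antral strips normally have considerable reserve, and your acetylcholine curves and absolute baseline forces will show whether yours do.

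You could reasonably conclude that KCa1.1 restrains spontaneous contraction in young antral muscle and that this functional restraint is much weaker with age. The result would not tell you whether there are fewer channels or whether they are less readily activated, for example through altered β1 subunits or calcium coupling. Separating those would take protein measurements and patch clamp.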